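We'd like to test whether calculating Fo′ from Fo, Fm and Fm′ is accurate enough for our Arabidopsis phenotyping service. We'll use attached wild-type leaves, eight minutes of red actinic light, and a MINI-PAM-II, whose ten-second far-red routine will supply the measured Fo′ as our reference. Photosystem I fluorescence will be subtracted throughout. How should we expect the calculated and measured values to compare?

Chloroplast movement is the usual worry when fluorescence is followed for minutes, but your red light avoids that. Less obviously, obtaining your reference means activating hardware that was idle for the baseline. If doing so alters the measuring system, the reference acquires an error, and the method under test gets the blame.

Expect measured Fo′ to lie above the calculated value, possibly for two reasons. The formula assumes equal non-photochemical quenching (NPQ) in open and closed centres, whereas open centres in wild-type Arabidopsis show roughly two-thirds as much. In addition, your fluorometer's far-red can strengthen its measuring light, inflating Fo′ and concealing some open-centre quenching. You would judge the formula worse than it is.

To separate these, switch far-red on and off over an inert fluorescent standard without changing your settings. Divide the leaf's far-red readings by the resulting on/off ratio, before the photosystem I subtraction.

Then test the formula's assumption another way. During five minutes of recovery, record F′ and, immediately afterwards, Fm′ every 30 seconds. For each leaf, fit Fm/F′ − 1 against Fm/Fm′ − 1, using only points with reopened centres. The slope estimates the open-to-closed NPQ ratio, which the formula takes to be one, and it should match the ratio from your corrected reference.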